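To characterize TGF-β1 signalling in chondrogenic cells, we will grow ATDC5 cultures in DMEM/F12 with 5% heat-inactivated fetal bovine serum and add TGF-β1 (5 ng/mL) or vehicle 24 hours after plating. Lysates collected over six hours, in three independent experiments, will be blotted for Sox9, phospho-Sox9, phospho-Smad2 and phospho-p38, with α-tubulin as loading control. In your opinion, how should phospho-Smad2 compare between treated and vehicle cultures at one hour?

TGF-β1 binds its type II receptor, which activates ALK5 to phosphorylate the C-terminal serines of Smad2. This begins within minutes and usually peaks at roughly 30 to 60 minutes, and ATDC5 cells have the pathway intact. Serum does contribute some TGF-β, but it is mostly latent, even after routine heat inactivation. At 5% serum, the active amount is far below the near-saturating 5 ng/mL being added, and both groups share it.

At one hour, phospho-Smad2 should therefore be much higher in treated cultures, appearing as a strong band near 60 kDa against a faint or undetectable vehicle band, with α-tubulin unchanged. The design is well suited to showing this.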